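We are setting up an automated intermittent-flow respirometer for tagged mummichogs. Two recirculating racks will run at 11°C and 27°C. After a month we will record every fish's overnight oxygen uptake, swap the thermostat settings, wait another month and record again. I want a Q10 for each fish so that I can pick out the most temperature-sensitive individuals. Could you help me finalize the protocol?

Test the thermostat swap before relying on it. Mummichogs acclimated and tested warm first have a lower metabolic rate after a cold month than those tested cold first, perhaps because acclimation to cooling is slow. Warm rates do not differ detectably, so nothing offsets the shift. Your initially warm rack would then get higher Q10 values, which you would mistake for greater individual sensitivity.

Leave about 15 spare fish at 11°C. Give 15 matched fish the warm month, the overnight recording and the cold month. Run both sets at 11°C on the same nights, and put a confidence interval on the difference in mass-adjusted oxygen uptake.

Keep the swap only if that interval rules out a difference big enough to change which fish you pick. In that case, still fit temperature by order and compare fish within racks.

Otherwise, a shared sequence is your best bet. Hold both racks cold for about eight weeks, record, warm them for four weeks and record again, leaving some controls at constant temperatures to track time and retesting.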